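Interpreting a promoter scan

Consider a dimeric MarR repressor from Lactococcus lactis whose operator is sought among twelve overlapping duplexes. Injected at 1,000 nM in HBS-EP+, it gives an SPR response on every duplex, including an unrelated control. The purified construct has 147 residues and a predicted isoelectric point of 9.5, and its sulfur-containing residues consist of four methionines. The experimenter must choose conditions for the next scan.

When a MarR protein carries even one cysteine, binding to every probe calls first for a repeat with 1 mM DTT, because disulfide-linked dimers may conceal the operator. Here, however, all the sulfur is in methionine. The protein cannot form disulfides, and reductant is unnecessary.

The ordinary remedies therefore apply. A basic protein at high concentration is likely to bind the DNA backbone electrostatically. Repeat the scan at 10 and 100 nM, then raise the salt or add competitor DNA if background persists. Pursue the duplexes that remain clearly above the unrelated control.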